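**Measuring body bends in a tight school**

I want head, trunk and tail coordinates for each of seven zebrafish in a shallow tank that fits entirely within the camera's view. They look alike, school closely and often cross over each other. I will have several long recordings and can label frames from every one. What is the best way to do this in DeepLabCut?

Multi-animal mode loses points when look-alikes bunch up. Run it first, repair identity swaps, and paint two individually colored dots per fish onto the recordings. Use those to train a single-animal EfficientNet_b0 project with separate landmarks for each fish.

For schooling fish, the gain in correct points is established only on training videos, so hand-label some withheld crossings. Score both trackers by correct points over all true points, which makes omissions count. Misplaced points may increase. Choose the dotted version if it scores higher and those errors are acceptable for measuring bends.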